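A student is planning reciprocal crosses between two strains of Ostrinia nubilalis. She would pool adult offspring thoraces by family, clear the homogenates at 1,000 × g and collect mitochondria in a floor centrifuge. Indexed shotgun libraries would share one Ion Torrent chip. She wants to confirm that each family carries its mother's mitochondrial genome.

1. Which step matters most? She must keep the supernatant from a 6,000 × g spin and pellet it at 13,000 × g, running each spin for 10 minutes at 4 °C.

2. Why not use the earlier pellet? In this moth it is loaded with nuclear DNA, whichever instrument reads it. The later pellet's mitochondrial-to-nuclear ratio is hundreds of times greater.

3. What should go on the chip? She should load libraries made from each family's 13,000 × g pellet.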